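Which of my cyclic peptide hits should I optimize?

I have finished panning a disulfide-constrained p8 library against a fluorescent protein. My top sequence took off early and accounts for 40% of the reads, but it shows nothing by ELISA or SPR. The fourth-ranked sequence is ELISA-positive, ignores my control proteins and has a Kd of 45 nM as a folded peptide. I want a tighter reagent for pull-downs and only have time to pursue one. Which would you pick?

Most people would start with the confirmed binder, and that is right here. A dominant, assay-negative clone merits further testing and loop diversification on p8 when all hits bind at tens of micromolar or worse, because useful parents can then fall below detection. Your specific 45 nM hit removes that need. Transfer it to monovalent p3 and check for an ELISA signal above twice background. Softly randomize its binding loops with 70:10:10:10 nucleotide mixtures, sparing the cysteines, and pan against decreasing amounts of target. Rank several folded descendants by SPR.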